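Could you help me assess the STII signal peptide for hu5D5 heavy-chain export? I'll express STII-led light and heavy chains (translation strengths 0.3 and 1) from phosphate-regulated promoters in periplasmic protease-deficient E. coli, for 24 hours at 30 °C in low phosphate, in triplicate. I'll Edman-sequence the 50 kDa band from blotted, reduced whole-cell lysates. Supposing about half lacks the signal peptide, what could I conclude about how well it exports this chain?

Signal peptidase cuts on the periplasmic side of the inner membrane, so I can take correct cleavage as evidence that a chain has engaged the export machinery and begun crossing.

Edman sequencing was developed for purified polypeptides with free amino termini, so I need both forms to be readable. The precursor's initiator methionine should be mostly deformylated, and the mature chain begins with glutamate, which cyclizes far more slowly than glutamine. I would not expect enough blocking to overturn a roughly equal split. The sequences, MKKNI and EVQLV, are easily distinguished, provided the excised band includes the precursor, which is about 2.5 kDa larger. Whole-cell lysate also retains aggregated chains, and the protease deficiency limits loss of exported material.

Could light chain be crowding the Sec machinery? At a translation strength of 0.3 against 1, and half the length, it adds very roughly 15% to the heavy chain's load. That seems too little to explain half remaining uncleaved, and co-expression is the relevant setting for making antibody anyway.

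I would conclude that STII exports this heavy chain only partly under these conditions: roughly half of the accumulated chain is processed, while the rest remains as precursor, probably in the cytoplasm. That leaves real room to improve export, though it does not tell me how much processed chain is soluble or assembled.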